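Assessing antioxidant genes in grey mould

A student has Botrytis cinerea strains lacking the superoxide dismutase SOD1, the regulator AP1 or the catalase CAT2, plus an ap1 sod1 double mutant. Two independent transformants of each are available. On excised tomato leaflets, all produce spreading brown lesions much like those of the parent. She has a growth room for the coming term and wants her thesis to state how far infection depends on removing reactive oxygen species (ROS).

The leaflets cannot answer her question alone. Detached tomato can largely conceal defects that appear on attached leaves of other plants. Even ap1, once considered dispensable, can be attenuated on most hosts. Nor is one replacement host enough: Arabidopsis may miss the ap1 defect yet distinguish the double mutant from sod1.

1. Confirm normal unstressed germination and growth, and check throughout that transformants agree. General sickness makes small lesions uninterpretable.

2. Test all strains together on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis. Use three runs, five plants per host and at least three inoculations per plant and strain.

3. Prepare ungerminated conidia at 100,000/mL. Pregermination increases ROS tolerance and shrinks the effect being measured.

4. Give bean and tomato 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

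5. After 48–60 hours, calculate (infected area − droplet area) / parent's mean corrected area for that host and run. Record the fraction of inoculations forming lesions.

6. Fit lesion size to strain, host and strain × host, accounting for run and plant. If the interaction is supported, present effects by host. Call a gene dispensable only in the assays tested.

7. Inoculate normal and RBOHD-impaired Arabidopsis, preferably an activation-impaired line, since the knockout alters growth and defence hormones. Because the parent also gains slightly, calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports preferential rescue, which will probably be partial.

The host ranking rests on limited evidence that mixes species with detachment and inoculation format. A weaker tomato burst remains untested. Compare attached and detached leaves of one species before crediting species differences, and pilot again for other cultivars or gene classes.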